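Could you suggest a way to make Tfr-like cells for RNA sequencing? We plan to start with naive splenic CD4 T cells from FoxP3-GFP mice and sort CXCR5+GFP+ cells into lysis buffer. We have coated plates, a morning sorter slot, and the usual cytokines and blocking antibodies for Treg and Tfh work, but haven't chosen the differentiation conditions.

Your target combines features of two cell types, which makes it tempting to combine their recipes. Yet a recipe for one fate often works partly by shutting down the alternative, so its ingredients can remove half of what you want.

On your shelf, IL-2 favours FoxP3 at the expense of CXCR5, while IL-6 with IL-21, or anti-IL-2, erodes newly induced FoxP3. Because GFP can outlast FoxP3 protein, you might even sequence cells that have stopped being regulatory. Recipes using IL-6 and IL-21 on Tregs from immunised mice succeed because those cells hold on to FoxP3.

Fortunately, naive mouse cells need none of these additions. TGF-β induces both markers if it is present from activation, and their own IL-2 keeps the balance. Put 4×10⁴ cells in 200 µL per anti-CD3/CD28-coated flat-bottom well, with only TGF-β, anti-IFN-γ and anti-IL-4. Reasonable starting doses are 5 ng/mL TGF-β and 10 µg/mL of each antibody. Seed in the evening so that day 3.5 falls in your slot, when about 40% or more should be double-positive, and confirm FoxP3 by intracellular staining of a spare aliquot.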